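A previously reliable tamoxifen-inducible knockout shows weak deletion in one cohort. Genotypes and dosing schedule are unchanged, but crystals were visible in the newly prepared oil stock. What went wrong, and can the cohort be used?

The mice were most likely underdosed, because tamoxifen had not fully dissolved or had precipitated. Make fresh stock at 20 mg/mL in corn oil, shaking at 37°C protected from light until clear, usually overnight. Check for crystals before every dose.

The cohort may be salvageable. If induction timing is flexible, repeat the course, typically 75 mg/kg intraperitoneally daily for five days, after a week or two of recovery and within your animal protocol. Redose controls too, confirm deletion in the target tissue, and analyse this cohort separately. If deletion stays weak, try a new tamoxifen lot.

If the experiment needs a defined deletion time or developmental window, start a new cohort. Treat these animals as partial knockouts with individually measured deletion, since an absent phenotype would tell you little.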